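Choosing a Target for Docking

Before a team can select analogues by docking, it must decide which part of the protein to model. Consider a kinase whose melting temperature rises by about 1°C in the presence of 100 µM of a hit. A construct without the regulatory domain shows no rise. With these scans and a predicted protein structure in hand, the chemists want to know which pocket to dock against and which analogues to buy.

Postpone docking until the hit has been compared with a detergent and shown to bind saturably. Weak association with a hydrophobic surface can cause a small shift that vanishes along with the domain. Docking software will return poses regardless, and the purchases could then rest on a site that does not exist.

Melt every construct in replicate with vehicle, hit, a known ligand, and 100 µM CHAPS, holding buffer and DMSO constant. Subtract the vehicle melting temperature from each result. When hit and detergent behave alike, the scans cannot justify a pocket. Findings differ among laboratories, and detergents destabilize as well as stabilize, so determine the direction and magnitude for the kinase itself.

Then measure surface plasmon resonance responses across a dilution series and fit R = Rmax × C/(Kd + C), where C is concentration. Look for a plateau consistent with one molecule per protein, and check stoichiometry by calorimetry. Model the regulatory domain only if these results and the truncation agree. Otherwise, choose analogues without assuming a pocket.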